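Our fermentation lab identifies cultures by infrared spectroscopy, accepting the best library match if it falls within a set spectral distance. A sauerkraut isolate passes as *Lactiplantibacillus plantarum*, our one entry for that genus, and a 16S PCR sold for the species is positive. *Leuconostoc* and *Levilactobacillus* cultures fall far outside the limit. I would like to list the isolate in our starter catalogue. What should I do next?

Accepting the nearest spectrum within a limit is standard, but it favours whichever species happens to be in the library. *L. pentosus* or *L. paraplantarum* might fall inside your limit with no entry of their own to claim the match. Rejecting other genera does not test this. Their 16S genes are also almost identical to that of *L. plantarum*, so the PCR adds little.

List the culture as "*Lactiplantibacillus* sp." while you sequence *recA*, *groEL* and *gyrB*. Align and join the genes, then compute a bootstrapped maximum-likelihood tree with type strains and several verified isolates. Use the species name only if your culture sits within that cluster. If it sits alongside, calculate average nucleotide identity both ways against the type genomes, taking 95–96% as the boundary.

Infrared spectra can separate close species given suitable references, though results are uneven across labs. Test your setup by adding verified strains of both relatives. Inspect the dendrogram and look beyond the first two discriminant axes, since separation may appear only on a later one.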